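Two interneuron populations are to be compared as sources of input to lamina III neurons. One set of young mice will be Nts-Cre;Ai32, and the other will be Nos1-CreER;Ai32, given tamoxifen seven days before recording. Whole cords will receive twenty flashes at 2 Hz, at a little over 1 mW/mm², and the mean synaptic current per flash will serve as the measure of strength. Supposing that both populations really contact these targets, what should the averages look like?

Expect little or nothing from the Nos1 animals, and an underestimate from the Nts animals.

To see why, let N labelled cells contact a target, each contributing an average current q per spike. If a flash fires each with probability s, then approximately:

Mean current per flash = N × q × s.

The desired strength is N × q. The planned average equals it only when s is near one.

For Nos1 cells a week after tamoxifen, s is near zero at this intensity, because flashes produce only small depolarizations. The product vanishes however large N is. Nts cells follow one flash every ten seconds but often miss at 2 Hz, so their average includes flashes on which the synapse was never activated. Downstream averages alone cannot separate these losses from weak wiring.

Four steps follow.

First, address the largest loss by leaving about three weeks after tamoxifen, for instance dosing at two weeks of age and recording at five. Photocurrents are much greater by then, probably through a gradual build-up of opsin.

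Second, measure s separately in both populations, using whole cord and the mapping light. Deliver ten 5 ms pulses at 0.1 Hz, then at 2 Hz, then at 10 Hz, and divide the successful pulses at each rate by ten. Afterwards, record photocurrent during a 500 ms step at −70 mV.

Third, use the two measurements together. No spikes and negligible current justify more time or light. Poor spiking despite ample current may not improve with time. A low s confined to faster rates rules out those rates.

Fourth, map with ten 5 ms pulses at 0.1 Hz, pick out brief, steady latencies, and confirm direct contacts using tetrodotoxin and 4-aminopyridine.

Compare the drug-free amplitudes from the two lines once s is close to one in both.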